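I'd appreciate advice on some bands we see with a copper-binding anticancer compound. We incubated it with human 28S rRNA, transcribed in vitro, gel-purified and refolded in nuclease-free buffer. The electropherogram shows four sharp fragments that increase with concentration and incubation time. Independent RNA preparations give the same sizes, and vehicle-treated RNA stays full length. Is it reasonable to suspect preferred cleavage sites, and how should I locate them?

Yes, go ahead and map them. Sharp rRNA bands call for a Mycoplasma test when they come from drug-treated cultures, where infection can reshape normally diffuse degradation. Your RNA was made and treated without cells, so that explanation does not apply.

Choose an exposure that leaves most RNA intact, to limit secondary cuts. Confirm the fragments on a denaturing gel, then locate their ends by primer extension beside a sequencing ladder. Include vehicle-treated RNA to identify natural stops. Dose-dependent stops that match the fragment sizes mark your candidate cleavage sites.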